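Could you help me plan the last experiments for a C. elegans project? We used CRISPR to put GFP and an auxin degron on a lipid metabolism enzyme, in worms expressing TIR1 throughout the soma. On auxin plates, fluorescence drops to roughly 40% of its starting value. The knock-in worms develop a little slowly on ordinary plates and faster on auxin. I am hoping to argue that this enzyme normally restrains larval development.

First find out how much enzyme the knock-in makes compared with its TIR1 parent. The insertion could have raised it enough to slow development, with auxin simply removing the surplus. That is only a possibility, but GFP cannot test it because the parental enzyme does not fluoresce.

1. Put the parent and independent knock-in lines on control and auxin plates, on at least three occasions. Score development in every group.
2. Collect worms by larval stage, since equal ages will give unequal stages. Measure the enzyme by native antibody or targeted mass spectrometry, correcting for loading.
3. Divide untreated knock-in by untreated parent for the baseline, and treated by untreated knock-in for the fraction left. Multiply these to get the level relative to normal. Report all three with uncertainty. A baseline of 2.5 would make your 40% exactly normal.
4. Verify that auxin changes neither measurement in the parent, and that protein loss tracks GFP loss.

A high baseline with recovery toward parental timing suggests overexpression. Your argument needs enzyme below parental levels and development faster than the parent's.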